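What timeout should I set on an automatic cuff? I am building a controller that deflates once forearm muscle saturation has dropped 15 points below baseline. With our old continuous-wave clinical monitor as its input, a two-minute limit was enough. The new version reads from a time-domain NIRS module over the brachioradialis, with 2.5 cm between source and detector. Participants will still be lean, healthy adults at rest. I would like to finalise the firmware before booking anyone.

Best answer: Two minutes will probably expire too soon. Desaturation rates depend strongly on each instrument's sampled volume and algorithm. Although time-domain NIRS can sense deeper, expect only about 4 points per minute here, against roughly 10 on some clinical continuous-wave monitors. Oxygen-consumption calculations can also overestimate it.

Time equals drop divided by rate, so 15/4 gives nearly four minutes, and rates of 3 to 5 give three to five minutes. These figures have limited support, so pilot your module with pulse loss confirmed. If the wait exceeds your approved occlusion limit, use a fixed duration.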